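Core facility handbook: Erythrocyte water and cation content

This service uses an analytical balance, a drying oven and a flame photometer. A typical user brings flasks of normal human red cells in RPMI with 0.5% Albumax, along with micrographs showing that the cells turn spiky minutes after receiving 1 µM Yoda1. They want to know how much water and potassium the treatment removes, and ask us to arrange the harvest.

1. Reserve enough cells for harvests at 6 and 24 hours, as well as 0.5 and 3 hours, at 37 °C. In RPMI/Albumax, expect roughly 6 hours to pass before dehydration registers. Earlier pellets, like earlier fragility curves, will probably resemble controls.
2. Disregard the spikes when scheduling. They appear within minutes and subside in about 2 hours, before water loss is measurable.
3. Harvest a same-donor vehicle flask each time to account for drift.
4. Include cells exposed to the same dose in HEPES-buffered saline with 2 mM CaCl₂. These dehydrate within half an hour, which distinguishes a slow response in medium from inactive compound.
5. Weigh pellets wet, dry them to constant mass, and calculate (wet mass − dry mass)/dry mass. Correct for trapped medium, which otherwise counts as cell water.
6. Measure both potassium and sodium, because cells shrink only when potassium loss exceeds sodium gain.
7. Run a pilot before committing all the flasks. The onset is only lightly documented, and may move with fresh cells, higher doses, extra calcium or PIEZO1 variants.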